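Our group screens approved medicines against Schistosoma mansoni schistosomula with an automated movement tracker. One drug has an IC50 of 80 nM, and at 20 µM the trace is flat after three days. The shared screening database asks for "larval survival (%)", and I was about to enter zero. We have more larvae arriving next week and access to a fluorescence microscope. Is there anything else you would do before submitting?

Enter "not determined" for survival, and record the flat trace as complete motility inhibition. The tracker gives the same signal for paralysed and dead larvae. Juvenile liver flukes can remain alive for days at about a thousand times a motility IC50, so a large dose is no assurance of death. How often your larvae survive needs its own test.

1. Validate fluorescein diacetate and propidium iodide staining on schistosomula, since conditions may not transfer between species. Healthy larvae should be green and heat-killed larvae red.
2. Repeat the exposure with solvent and killed controls, reading movement at matching times.
3. Immediately after the last reading, wash and stain the same larvae, then image both channels.
4. Count green-only larvae as viable and red-only larvae as dead, listing ambiguous ones separately.
5. Submit 100 × viable larvae / larvae examined, with counts and replicates for each dose.

Call still, green larvae "immobilised but viable", and claim killing only where staining supports it. Whether they can recover requires a separate washout experiment.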